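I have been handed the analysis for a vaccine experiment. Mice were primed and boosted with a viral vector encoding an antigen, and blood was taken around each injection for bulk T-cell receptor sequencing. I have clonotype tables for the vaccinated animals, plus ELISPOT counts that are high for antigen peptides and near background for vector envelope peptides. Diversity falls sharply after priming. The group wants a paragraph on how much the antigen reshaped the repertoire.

The usual approach is to compare with baseline and credit the antigen, citing ELISPOT. But an empty vector can lower blood diversity about as much as a vaccine, roughly tenfold, even with ELISPOT this lopsided. ELISPOT counts cells making one cytokine against the stimuli supplied. Diversity registers every expansion, possibly including responses to other particle proteins or producer-cell residues.

So above all I need an empty-vector group matched for production, dose, route and schedule, sequenced alongside vaccinated mice before and after each injection. The tenfold figure rests on limited lentiviral evidence, and this group will tell me what our vector does. A buffer-only group would isolate handling and time.

I will downsample to equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p, and compare each mouse's log10(D_after/D_before) between groups. Only the excess over empty vector supports an antigen effect, although equal drops would not mean the vaccine failed.

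Next I will sum frequencies in bins split at 0.01%, 0.1% and 1%, judging differences against variation between mice. The top bin may separate groups that diversity cannot. I will also seek V and J biases and shared clonotypes recurring only in vaccinated mice, expecting little sequence overlap. Stability of clonotypes common to all baselines gives me a rough bystander check.

Candidates need confirming in cells sorted with peptide–MHC multimers, since bulk trends may not carry over. Restimulation with the whole vector preparation could reveal responses the envelope peptides missed, but cannot replace the sequenced control.

Until that control exists, my paragraph will say that immunization was followed by reduced diversity and clonal expansion, and that these data cannot separate antigen responses from responses to the vector preparation. I will report ELISPOT separately as evidence that an antigen response exists.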